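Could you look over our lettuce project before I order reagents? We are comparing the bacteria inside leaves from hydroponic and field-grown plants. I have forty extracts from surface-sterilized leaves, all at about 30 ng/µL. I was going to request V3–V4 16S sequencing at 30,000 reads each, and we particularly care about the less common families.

I would hold that order, since lettuce organelles could take nearly all those reads and hide your rarer families. Here is my plan.

1. Pilot a few leaves with 799F/1193R, the V5–V7 primers that disfavor chloroplasts, and remove the longer mitochondrial band. Classify the sequences. Other groups' outcomes vary from almost purely bacterial to almost purely plant, so we need our own answer. If host reads are scarce, go to step 4.

2. Otherwise, order oligos with 3′ C3 spacers to block the organelle rRNA genes we actually see. They must fit lettuce exactly, fit bacteria badly, and melt above the primers. Leaves sometimes need just the mitochondrial one. If chloroplasts also come through, block both, which in difficult tissue can improve the bacterial share some twentyfold.

3. Use them in the first PCR, initially at a five- to tenfold excess over primer, and keep the gel step. Sequence three extracts both ways with a blank, checking the gain and whether any families disappear.

4. Divide the bacterial depth at which rarefaction levels off by our lowest bacterial fraction. If we needed 10,000 reads and a quarter were bacterial, we would budget at least 40,000 filtered reads per sample.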